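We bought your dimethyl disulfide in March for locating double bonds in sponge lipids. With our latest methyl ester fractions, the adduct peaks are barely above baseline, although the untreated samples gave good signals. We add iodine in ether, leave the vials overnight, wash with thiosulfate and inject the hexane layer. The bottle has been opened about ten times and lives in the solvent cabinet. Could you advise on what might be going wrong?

The likeliest cause is incomplete reaction, often from too little iodine or too dilute a mixture. DMDS normally keeps well when tightly capped, and ten openings are unlikely to spoil it.

Check whether the original unsaturated esters remain in your treated sample, and run methyl oleate alongside your next attempt. Its adduct gives m/z 173, 217 and 390.

1. If the starting esters remain, prepare fresh iodine in peroxide-free ether (60 mg/mL). Add 20 µL to under 0.5 mg of dry esters in 100 µL DMDS, and hold overnight at 40 °C under a PTFE-lined cap. If only the standard reacts, clean your fraction over silica.
2. If they have gone but the saturated esters remain, the adducts may not be eluting. Very long sponge chains can need a 300 °C inlet and a 20 to 30 minute hold at 300 to 320 °C, column permitting.
3. If mainly polyenes disappear, suspect cyclic or multiple products. The 5,9-dienes common in sponges cyclize with DMDS, and pyrrolidides or picolinyl esters are easier to interpret.
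4. If the saturated esters are weak too, suspect dilution or workup losses. Extract twice with hexane, concentrate to 20 to 50 µL and inject splitless.

If methyl oleate stays unreacted with fresh iodine and warming, compare a new bottle of DMDS and send us your lot number.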